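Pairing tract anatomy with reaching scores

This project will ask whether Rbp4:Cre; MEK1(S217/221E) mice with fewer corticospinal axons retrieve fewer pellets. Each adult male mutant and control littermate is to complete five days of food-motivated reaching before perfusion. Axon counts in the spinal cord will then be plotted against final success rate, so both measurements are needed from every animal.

1. Confirm health during free feeding and set humane endpoints. This driver recombines in liver too, and mutant livers are enlarged.
2. Avoid standard rationing. Anecdote suggests mutants can sicken and die on it, for reasons still unclear, and losses could bias your correlation.
3. Fast both genotypes for only 2-4 hours before one daily 5-minute session. This is sufficient for learning.
4. Record weight and condition daily, because brief fasts have no demonstrated survival advantage.
5. Take healthy mice through to histology. If mutants sicken, stop fasting them and call the veterinarian.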